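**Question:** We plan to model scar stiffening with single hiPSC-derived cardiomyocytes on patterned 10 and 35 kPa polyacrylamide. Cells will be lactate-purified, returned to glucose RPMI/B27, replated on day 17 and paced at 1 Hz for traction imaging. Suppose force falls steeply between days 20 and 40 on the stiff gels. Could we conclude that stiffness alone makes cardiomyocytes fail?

**Best answer:** Your cells face a sustained challenge on just one diet. A background condition that suits cells initially can wear on them later, and unequally across groups, so sharing it doesn't cancel its effect. Here the diet is glucose, and you could overstate what stiffness does by itself.

Cells returned to glucose can be larger and stronger on day 20, then weaken and die sooner than lactate-fed cells, especially at 35 kPa. The purification medium can sustain them through day 40 without any glucose recovery. Labs report mixed results, so run both media at both stiffnesses and see whether the decline persists in lactate. For your main arm, keep feeding glucose-free RPMI with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate every two days, and report retention beside force.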